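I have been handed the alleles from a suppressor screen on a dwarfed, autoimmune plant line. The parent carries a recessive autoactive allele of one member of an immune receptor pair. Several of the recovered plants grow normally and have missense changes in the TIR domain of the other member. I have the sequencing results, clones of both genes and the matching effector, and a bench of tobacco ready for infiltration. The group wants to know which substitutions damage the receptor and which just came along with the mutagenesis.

A receptor with a damaged TIR domain can still kill tobacco cells when it is overexpressed with its partner, even though the same domain fails on its own. If I test only the complete pair, I could therefore discard real suppressors. Trying more triggers is unlikely to help, because a hidden defect can stay hidden with each of them. I need two formats.

First, I will find a wild-type TIR fragment that reliably causes death by itself and covers my substitutions. For RPS4, that would be residues 1–250 with C-terminal GFP. Without such a fragment, this approach does not apply. Each change then goes into both the fragment and the full-length receptor.

Second, I will express each fragment in Nicotiana tabacum with no partner or effector, put the wild-type fragment and GFP alone on the same leaf, and score at about three days.

Third, I will test each full-length mutant with the autoactive partner, and separately with wild-type partner plus effector. Wild-type partner stays out of the first mixture because it suppresses autoactivity.

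Fourth, I will immunoblot both formats before collapse, since a missing protein tells me nothing about signaling.

My rule is that reproducibly reduced death in either format, with normal accumulation, means impairment. Failure in both is strongest. Failure of the fragment alone is a TIR signaling defect that the full-length assay misses. Only changes active in both are candidate passengers.

Finally, I will cross lines with discordant alleles or candidate passengers to a partner knockout and to a double knockout. Stunted, defense-expressing progeny from the first cross and healthy progeny from the second would show that the receptor mutation causes suppression. The evidence is thin on whether fragments also flag harmless changes, so I want those crosses and, if I can get one, a known neutral variant.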